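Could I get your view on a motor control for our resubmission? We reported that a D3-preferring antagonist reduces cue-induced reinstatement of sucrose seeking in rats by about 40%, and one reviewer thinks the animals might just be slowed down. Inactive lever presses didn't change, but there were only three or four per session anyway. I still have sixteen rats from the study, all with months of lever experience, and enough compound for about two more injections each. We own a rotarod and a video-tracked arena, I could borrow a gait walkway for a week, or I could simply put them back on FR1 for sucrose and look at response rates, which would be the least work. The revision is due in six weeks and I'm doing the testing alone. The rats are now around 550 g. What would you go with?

I'd use one dose for locomotion in the arena and the other for a lever test. Well-trained responding can withstand dopamine blockade that reduces spontaneous movement, so normal pressing alone wouldn't rule out slowing.

For the levers, use a schedule that matches or exceeds their vehicle reinstatement response rates. FR1 is paced largely by eating, so it can hide slowing. Give them a week or so to stabilise on FR5. In both tests, compare vehicle and your effective dose in a counterbalanced crossover, keeping the original pretreatment time and leaving three days between injections.

Report distance travelled, within-run press rates and reward collection latencies, with confidence intervals on the paired differences. If all hold, slowing is a poor explanation for your 40% reduction. A drop in pressing alone could reflect motivation. If only distance falls, report that they can still press quickly but are less active.

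I'd skip the rotarod, which is awkward for 550 g rats, and the walkway, which is better for questions about coordination.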